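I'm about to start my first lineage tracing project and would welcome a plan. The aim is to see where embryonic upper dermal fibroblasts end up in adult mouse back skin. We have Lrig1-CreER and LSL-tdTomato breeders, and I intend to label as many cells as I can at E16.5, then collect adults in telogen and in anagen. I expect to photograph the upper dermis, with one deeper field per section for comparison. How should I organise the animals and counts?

Plan to image the entire thickness of the skin. With efficient induction, this label accumulates in the adult dermal sheath and also appears in reticular fibroblasts and occasional Sca1+ cells of the adipocyte layer. You will see that at both hair cycle stages. Your deeper field is therefore part of the result and cannot serve as a negative.

Start with timed matings, and give the pregnant females 25 μg/g tamoxifen intraperitoneally at E16.5. Leave other pregnancies untreated, so that each collection includes about three never-induced mice of matching genotype, age and hair cycle stage. Arrange this now, because those animals are your negative controls and take months to replace.

They also bear on your question about ancestry. Almost half of fibroblasts express Lrig1 during anagen, so some could recombine after birth without tamoxifen. Such cells would be red without necessarily descending from the population you meant to mark.

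At collection, cut sections that include the fat and stain them for PDGFRα. Sca1 is useful for the lower dermis, whereas Dlk1 protein disappears after birth. Identify the papillary layer by position, since CD26 marks most telogen fibroblasts.

Use the same imaging settings throughout. Score papillary dermis, arrector pili, dermal papilla, dermal sheath, reticular dermis and adipocyte layer, taking particular care to separate the sheath from the reticular cells around it. For each compartment in each mouse, divide the number of tdTomato+ PDGFRα+ cells by the total number of PDGFRα+ cells. Then subtract the mean of the matching never-induced group.

If the induced upper dermis is well labelled and neither group has any reticular or adipocyte layer label, treat your trace as restricted under those conditions. Otherwise, build your map from the excess over background in every compartment, deep ones included.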